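What does a routine temperature step leave behind? When serum is heat-inactivated before cell culture, the secreted signal Wnt3a ends up mainly in large assemblies, with less bound to its serum carrier. The carrier is probably damaged, although the medium still contains plenty of Wnt.

When yeast membranes are stored frozen, their proton pump loses activity, while other enzymes still release the phosphate by which it is measured. Either treatment leaves a plausible preparation in which the tougher components count for more.

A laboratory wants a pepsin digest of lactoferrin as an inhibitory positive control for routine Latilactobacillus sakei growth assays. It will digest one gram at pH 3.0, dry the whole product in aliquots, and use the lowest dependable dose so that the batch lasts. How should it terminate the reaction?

The conventional choice, 80 °C for 15 minutes, would likewise expose a mixture to a treatment that its members may tolerate unequally. The full weight of powder would be recovered, like the plentiful Wnt, with only part of its activity, like the pump. The laboratory would set a needlessly high dose and exhaust its stock early.

Heating can raise the required concentration about twentyfold, though the factor is not well established. One heat-resistant peptide, lactoferricin, does not make the whole digest resistant, because other fragments may be responsible for inhibition.

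Titrate the digest slowly with 1 M NaOH to a stable pH 8.0, which stops pepsin, and freeze-dry it unheated. Set the working dose from a dilution series on the laboratory's own strain, alongside a salt-matched enzyme blank.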